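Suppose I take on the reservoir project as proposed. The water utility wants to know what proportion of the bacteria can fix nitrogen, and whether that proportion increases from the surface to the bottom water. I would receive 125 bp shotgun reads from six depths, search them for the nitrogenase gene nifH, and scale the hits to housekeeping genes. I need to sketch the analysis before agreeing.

What stands out is that nifH would be standing in for an enzyme that also requires nifD and nifK, on the evidence of fragments only about 40 amino acids long. Nothing in the proposal checks that the partners give the same answer.

That assumption fails for C-P lyase in short-read ocean metagenomes. Its marker phnJ often shows around tenfold the surface abundance of the obligate partner phnI, and the pooled depth trends are opposed, even with curated references and tailored cutoffs. The reason is still uncertain. I can't infer that freshwater nitrogenase behaves likewise, or that nifH would be the odd one out, but comparing subunits is the sensible place to begin.

1. I'll assemble references for nifH, nifD and nifK, check their conserved residues, and confirm that they co-occur in genomes of nitrogen fixers. Each needs its own cutoff, since the phn thresholds belong to other proteins.
2. I'll count all three at every depth and calculate hits ÷ gene length ÷ mean copies per carrier genome.
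3. I'll divide those values by the mean of hits ÷ gene length for recA, atpD, tufA, gyrB and hsp70. That gives me three estimates of one proportion.
4. I'll compare their magnitudes, their best-hit lineages and their direction from surface to bottom. The report rests mainly on this comparison.
5. Should one lineage account for a surplus, I'll put about 100 of those reads through a general protein database. I'll also see whether its genomes contain the other two genes and whether my references cover them.
6. My first attempt at a correction would be to discard proven mismatches or supply absent references and recount. That might not bring the numbers together, and the lowest wouldn't win by default.

I'll accept the job with three genes in scope. The utility will get one proportion or depth trend where the subunits agree, and otherwise all three estimates with a plain statement that the answer is unresolved.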